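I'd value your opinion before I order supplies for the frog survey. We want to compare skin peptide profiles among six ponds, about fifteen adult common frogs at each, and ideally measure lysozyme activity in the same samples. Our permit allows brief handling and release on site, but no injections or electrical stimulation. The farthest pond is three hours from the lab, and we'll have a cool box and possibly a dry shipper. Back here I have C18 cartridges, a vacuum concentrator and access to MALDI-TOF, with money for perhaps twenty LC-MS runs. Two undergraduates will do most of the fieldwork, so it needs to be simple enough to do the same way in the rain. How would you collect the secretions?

I'd use a short soak with gentle massage in a bag, which is easy to standardise in the rain. Yields will be lower than with induced secretion, so pilot it on five frogs before ordering in bulk.

1. Wearing fresh, wet nitrile gloves, rinse each frog with sterile water.
2. Place it in a sampling bag with 20 mL of the same water for five minutes, nostrils clear, rubbing its back through the bag for the first minute.
3. Weigh, sex and release it.
4. Put two 1 mL aliquots into the dry shipper for lysozyme. Use a fluorescent assay, since activity may be low.
5. Away from the frogs, pour the rest into a tube preloaded with formic acid to give 1%, which slows proteolysis, and keep it on ice.
6. That evening, spin and freeze, or load onto C18. Elute with 70% acetonitrile containing 0.1% TFA, then dry.

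Run MALDI on every frog, and spend the LC-MS on three pools of five per pond, a blank and a combined reference.

If the pilot is weak, try firm dorsal swabs extracted in 0.5 mL. Norepinephrine immersion should yield more, but needs permit approval. Without the shipper, ice will do if holding times match.

Take a bag blank at each pond, sample all six close together in the season, and disinfect gear between them.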